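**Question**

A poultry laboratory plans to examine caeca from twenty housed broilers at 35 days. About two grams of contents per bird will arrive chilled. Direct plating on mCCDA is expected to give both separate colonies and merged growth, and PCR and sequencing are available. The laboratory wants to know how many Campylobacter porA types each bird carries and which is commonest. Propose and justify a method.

**Model answer**

The central decision is which material will represent the whole sample. When a procedure leaves material behind according to its properties, whatever shares those properties is undercounted. Washing salt out of a soil's mineral fraction, for example, also removes carbon, and removes more from some soils than from others.

Here, typing separate colonies would abandon the merged growth much as the soil analyst abandons the washings. Diversity would read low, and the wrong type might rank first. Differences in growth or spreading may be responsible, although this is unproven.

Dozens of identical picks therefore cannot prove dominance or limit other types, even culturable ones. They can all belong to a type with only about 20% of direct reads.

The laboratory should mix each sample, freeze one portion, and plate another, harvesting all its growth. It should extract DNA from both, with bead beating for the frozen portion, and dilute tenfold initially to relieve inhibition. The porA short variable region should be amplified in triplicate with a high-fidelity polymerase and sequenced deeply with blanks. After artefacts are removed and depth is equalised, direct reads give the types and their estimated ranking, and sweeps show which grow.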